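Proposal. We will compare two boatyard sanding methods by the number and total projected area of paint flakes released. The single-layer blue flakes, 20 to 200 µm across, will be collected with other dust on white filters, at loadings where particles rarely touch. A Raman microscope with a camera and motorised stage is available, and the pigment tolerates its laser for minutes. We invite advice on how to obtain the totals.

Review. Burning the paint would be most reviewers' concern, but the stated laser tolerance answers it. My concern is that one instrument must establish both what an object is and how far it extends. Recognition needs a good signal, and margins often supply a poor one, so extents defined by recognition come out small.

If you choose fast mapping with clustering, flake rims and faint flakes may go unassigned, understating the release. This can happen with microplastics, although not every lab finds it, and paint needs its own test.

Please separate the two jobs. Photograph the clamped filter, outline particles by local thresholding, and validate against hand-marked images, scoring misses and false detections separately. Identify each with about 20 s of signal near its centre, then count confirmed flakes and sum their optical areas. Adopt a quick map only if it recovers those totals on shared fields.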